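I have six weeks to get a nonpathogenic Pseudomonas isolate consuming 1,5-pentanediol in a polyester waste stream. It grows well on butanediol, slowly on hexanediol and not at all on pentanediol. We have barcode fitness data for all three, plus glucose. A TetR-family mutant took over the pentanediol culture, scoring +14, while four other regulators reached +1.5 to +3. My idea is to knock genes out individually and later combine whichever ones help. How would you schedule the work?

Combining only the knockouts that help could discard the one you need. If two repressors shut off different steps, deleting the lesser one may achieve nothing until the other is gone. Even +14 may represent a trickle of growth, because the competitors were standing still.

In week one, choose a partner for TetR. Retain regulators exceeding fitness 1 and t-score 4 on pentanediol, and look for strong enrichment on another diol without enrichment on glucose. Check homologs and adjacent, negatively scoring catabolic operons for complementary steps. Trace the pathway in the butanediol and hexanediol data, as the takeover may have flattened the pentanediol scores.

In weeks two to four, make both in-frame singles and the double, without waiting for phenotypes.

Spend the remainder on replicated curves against wild type on each diol separately. Compare lag, rate and final density, note any losses, and measure each diol's depletion from the waste.

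This is an inexpensive bet on slender evidence, and it needs a native, repressed pathway. Should a single equal the double, use the single.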